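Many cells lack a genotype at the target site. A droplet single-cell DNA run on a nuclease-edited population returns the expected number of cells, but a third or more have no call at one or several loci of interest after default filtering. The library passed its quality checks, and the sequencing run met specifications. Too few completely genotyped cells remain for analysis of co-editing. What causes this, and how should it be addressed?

The likeliest cause is uneven amplicon coverage. A run can meet its mean depth target while a few amplicons, often GC-rich or long ones, fall below the calling threshold in many cells. The losses compound: five loci each called in 80% of cells leave only about a third completely genotyped.

The next possibility is that the pipeline is discarding good reads. Default filters designed for somatic variants can reject complex indels, split one allele into several records or remove individually rare outcomes. Finally, the edits themselves may prevent amplification by deleting a primer site. Even with both sites intact, deletions over roughly 40 bp in a short amplicon can be missed, possibly because the shortened product is recovered poorly. Loss of one copy usually produces a false homozygote, so a missing call generally requires both copies to fail, unless the locus is single copy.

To distinguish these, plot reads per cell for each target amplicon before filtering, ideally beside an unedited control. Low depth in both samples indicates a weak amplicon. Adequate depth without a call indicates filtering or alignment. Low or near-zero depth only in edited cells that are otherwise well covered suggests deletions. If the same barcodes fail across most amplicons, tighten cell calling.

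For modestly weak amplicons, sequence the existing library more deeply, since doubling the reads can lift cells with five to nine reads past a typical ten-read cutoff. Amplicons with almost no reads need redesign or primer rebalancing. For filtering losses, reanalyze with an editing-aware caller, such as CRISPResso2 on reads split by barcode, and classify alleles across a window around each cut. Relax thresholds one at a time, checking false edits in the control and dropout at known heterozygous SNPs. Confirm suspected primer-site deletions by ddPCR or long-read sequencing, and add flanking amplicons to the next panel.

If complete cells remain scarce, analyze loci pairwise and report each denominator, or genotype sorted clones for the essential combination. Never count a missing call as wild type, and compare the retained cells' allele frequencies and indel lengths with bulk sequencing to check for bias. If only long deletions are depleted, even in the raw reads, test a longer amplicon whose reads still cover the cut.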